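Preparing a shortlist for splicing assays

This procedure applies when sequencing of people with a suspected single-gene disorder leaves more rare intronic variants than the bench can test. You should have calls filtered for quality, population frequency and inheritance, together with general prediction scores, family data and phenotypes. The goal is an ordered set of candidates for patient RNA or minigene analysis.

1. Run this procedure alongside general prediction, with no minimum SpliceAI score. This matters most, because branchpoint variants may score little or nothing and escape even generous cutoffs.

2. Locate branchpoints with BPHunter or with maps covering 3–100 nucleotides before acceptors. Pool experimental and predicted sites, as many important ones are known only from prediction. If no map exists, a consensus search 15–40 nucleotides upstream covers the usual location but is unvalidated.

3. Collect substitutions and deletions affecting the branchpoint or its −1 and −2 positions on the transcribed strand. Examine every deleted base, since deletions can start outside the motif. Require a BPHunter score of at least 3 out of 10, if using it, to thin out harmless overlaps.

4. Lead with whole-motif deletions and branchpoint or −2 changes, which are most disruptive. Prefer lone branchpoints, which lack substitutes, then the two closest to the acceptor where there are at most three. Credit full or relaxed consensus matches, multiple sources and low population variation. Move −2 pyrimidine swaps down slightly. Never penalize poor conservation, because functional sites may lack it.

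5. List separately all variants creating an acceptor dinucleotide between branchpoint and natural acceptor. Even weak sites can disturb splicing while leaving the branchpoint intact.

6. Set aside assays for both classes, guided by segregation and phenotype. Do not reorder the combined list by SpliceAI, which would bury them again.

7. Pass published examples of each class through the pipeline to catch errors. Recovery may flatter sensitivity, because known variants shaped the score. The advantage over lenient cutoffs or newer tools is unquantified.

8. Assay for exon skipping, the commonest outcome, and for retention, which can cover hundreds of bases or the entire intron. Expect many normal results. Abnormal splicing alone does not establish pathogenicity.

9. Keep general predictors for pseudoexons and other defects. These steps miss distal and newly created branchpoints and handle insertions badly.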